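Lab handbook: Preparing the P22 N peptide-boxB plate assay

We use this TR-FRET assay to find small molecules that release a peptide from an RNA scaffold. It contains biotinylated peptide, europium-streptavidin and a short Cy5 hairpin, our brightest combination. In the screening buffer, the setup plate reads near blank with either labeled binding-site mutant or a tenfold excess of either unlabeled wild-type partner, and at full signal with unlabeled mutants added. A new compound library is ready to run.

Rejecting this assay because it contains streptavidin would waste working reagents. Streptavidin detection can hide inhibitors of a basic peptide binding RNA, as with Tat-TAR, when the signal persists despite binding-site mutations and excess competitor. That behavior calls for another tag, such as FLAG, or a shorter RNA. Here, the setup plate shows that the signal needs the binding site and is specifically displaced. Keep the bright format and screen as usual.

1. Use the same buffer and constructs as on the setup plate, because its results apply to those conditions.
2. Express readings as R = emission at 665 nm / emission at 615 nm. Dividing by donor emission reduces variation between wells.
3. Cross-titrate peptide and RNA, starting near 50 nM each. Choose concentrations below saturation so that modest inhibitors can still compete.
4. Titrate europium-streptavidin separately, because surplus donor can lower the ratio.
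5. Incubate the partners with compounds for 30 minutes, add the detection reagent, and read 30 minutes later. Keep timing and solvent concentration constant so that wells are comparable.
6. Put uninhibited and wild-type competitor wells on every plate, since they define the range over which an inhibitor can act. From their means and standard deviations, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂|. Aim above 0.5.
7. Run the library and retest hits across a range of doses. Inspect both emission channels, because colored or fluorescent compounds can alter the ratio without affecting binding.
8. Confirm release of the peptide by gel shift, which does not depend on energy transfer.
9. For compounds intended for cells, test a scaffold-dependent reporter, an independent reporter and viability. Many hits will drop out, and cellular potency far above biochemical potency suggests a different target.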